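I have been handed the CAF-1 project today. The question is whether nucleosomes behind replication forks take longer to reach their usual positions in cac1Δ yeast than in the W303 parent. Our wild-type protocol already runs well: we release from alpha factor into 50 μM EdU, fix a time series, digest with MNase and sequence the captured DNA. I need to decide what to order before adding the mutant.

Copying that protocol would only look fair. This EdU dose can activate the checkpoint and cripple S phase in cac1Δ, so I could mistake stress for slow maturation. The evidence is qualitative, so I'll check progression with and without EdU.

I'll order ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, since isotopes leave DNA chemistry alone. I'll grow both strains until uniformly heavy, arrest them, hold them arrested for an hour in light medium and release without EdU. After MNase digestion, CsCl gradients will separate each sample's replicated heavy-light DNA from unreplicated heavy-heavy DNA, and I'll sequence both.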